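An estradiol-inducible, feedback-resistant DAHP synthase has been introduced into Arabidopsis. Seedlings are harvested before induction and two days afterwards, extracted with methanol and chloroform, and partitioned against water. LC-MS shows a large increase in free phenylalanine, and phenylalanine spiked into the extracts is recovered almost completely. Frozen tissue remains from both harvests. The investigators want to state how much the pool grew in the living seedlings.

Let P be the tissue's phenylalanine and A its arogenate. If preparation converts a fraction f of arogenate into phenylalanine, the loss-corrected reading is

M = P + fA, so M/P = 1 + fA/P.

With water, f is about 0.5. If induction makes A ten times P, the reading is sixfold too high, while the uninduced control, having little arogenate, barely shifts. Spike recovery cannot expose fA, because that term is the same with and without the spike.

We must therefore shrink f. Conversion is driven by acid, so re-extract, partition with cold 1% 2-amino-2-methyl-1-propanol at pH 10, and redissolve in 80% methanol with 1 mM NaOH. This should bring f to 0.05 or below.

The spectrometer also converts arogenate, adding another false term unless the compounds elute apart. Use zwitterionic HILIC and read M at the phenylalanine standard's retention time.

Finally, include 10 µM ¹⁵N-arogenate in the extraction solvent. Then f equals moles of ¹⁵N-phenylalanine at that retention time divided by moles of label added, allowing for aliquots and recovery. Obtain A using the label's recovery, and report P ≈ M − fA.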